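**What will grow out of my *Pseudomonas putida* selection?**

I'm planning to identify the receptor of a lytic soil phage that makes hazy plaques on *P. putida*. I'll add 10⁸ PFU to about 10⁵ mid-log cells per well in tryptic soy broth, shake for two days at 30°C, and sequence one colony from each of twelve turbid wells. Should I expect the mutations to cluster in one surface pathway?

**Best answer**

Only if being a mutant is what gets a cell through, and hazy plaques suggest that plenty of cells survive in your present conditions. Bacteria remodel their surfaces according to what they grow in. If normal cells offer few binding sites, they can persist and bury the rare receptor mutants.

This can happen with LUZ24-like phages on *P. aeruginosa* in LB, probably because the receptor is scarce there, while acetate minimal medium allows clearing. Even that varies between labs, so for your organism it is only a suspicion. If it applies, you'll mostly sequence sensitive cells and find no cluster, although a perfectly dispensable receptor exists.

Medium can decide what you recover, so find one in which the parent is cleared before selecting. Run 24-hour curves at 30°C from 10⁵ CFU/mL, with and without phage at MOI 1. Include your broth and MOPS with 20 mM acetate, calcium and iron, without assuming that minimal will win. Divide each infected curve's area by its control's, and look for a low ratio with visible clearing. Stay in that medium for precultures, selection, three streakings and the resistance retest.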